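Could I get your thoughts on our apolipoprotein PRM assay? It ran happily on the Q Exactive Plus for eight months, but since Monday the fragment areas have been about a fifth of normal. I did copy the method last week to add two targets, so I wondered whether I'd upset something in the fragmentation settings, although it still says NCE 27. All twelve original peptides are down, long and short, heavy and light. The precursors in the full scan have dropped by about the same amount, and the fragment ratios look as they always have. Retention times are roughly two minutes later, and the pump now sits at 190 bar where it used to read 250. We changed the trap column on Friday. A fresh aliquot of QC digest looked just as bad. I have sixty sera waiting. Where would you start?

I'd start with a leak at the trap you changed on Friday. Lower pressure and later elution together suggest that some flow is escaping before the analytical column, taking sample with it. Fragmentation looks fine, since the precursors fell equally and the fragment ratios are unchanged.

With the pump running at starting conditions and the spray voltage off, inspect the trap fittings and nearby valve ports. Nanoflow leaks can evaporate without forming a drop, so also run the LC leak test or measure the flow at the column outlet with a calibrated capillary. Depressurize and remake both connections, checking that the tubing is fully seated, and replace any damaged ferrule or chipped capillary.

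If everything is tight, check the trap's part number, orientation and port connections, since a wrong or faulty trap can lose peptides during loading. Then fit another trap, or the old one if it is usable. A direct injection that restores the signal would confirm that the fault lies in the trap or its plumbing.

Hold the sera until the pressure is back near 250 bar and two or three QC injections give normal areas and retention times. Run one with the original method to clear the copy too. Don't shift any scheduled windows to follow the late peaks, as they should move back after the repair.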